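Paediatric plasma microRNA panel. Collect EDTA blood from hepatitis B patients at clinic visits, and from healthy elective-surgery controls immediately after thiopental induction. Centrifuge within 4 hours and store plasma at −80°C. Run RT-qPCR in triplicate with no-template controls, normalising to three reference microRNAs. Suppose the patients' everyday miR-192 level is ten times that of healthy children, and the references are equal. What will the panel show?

Let's put the two groups side by side. Both have EDTA tubes, the same processing window and the same assay, but the controls have also had thiopental and will have fasted.

Could the drug move our baseline? We draw blood immediately after induction, before surgery, leaving only a minute or so for changes in transcription or liver injury, which generally take hours. To erase the difference, control miR-192 would have to rise tenfold against the references in that time, which is implausible. Drug carried into the tube should be largely removed during RNA extraction.

Fasting and drawing through a cannula could add smaller differences. Dilution by intravenous fluid lowers target and references together, so that cancels. Haemolysis or platelet release would not cancel, since either can raise the references selectively, but with matched processing we have no reason to expect a large imbalance. An overnight fast might nudge miR-192, though hardly on a tenfold scale.

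So we expect the panel to show miR-192 about ten times higher in patients, with a normalised Ct roughly 3.3 cycles lower, assuming efficient amplification. Sampling controls at induction should leave that result essentially intact.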